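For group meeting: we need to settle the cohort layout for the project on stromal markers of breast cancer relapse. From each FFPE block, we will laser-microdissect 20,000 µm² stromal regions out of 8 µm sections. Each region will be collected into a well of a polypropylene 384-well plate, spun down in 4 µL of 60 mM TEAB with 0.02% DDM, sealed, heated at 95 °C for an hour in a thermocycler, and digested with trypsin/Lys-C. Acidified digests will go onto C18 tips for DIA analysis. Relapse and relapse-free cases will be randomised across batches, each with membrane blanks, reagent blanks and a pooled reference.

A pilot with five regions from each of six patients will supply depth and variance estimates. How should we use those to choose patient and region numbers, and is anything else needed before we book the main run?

If a stromal relapse marker exists, we need to cut the stroma that carries it, recover it, and measure it above the variation between patients. Each region is about 0.16 nL of tissue, so we expect nanograms of protein, which suits sensitive DIA. Evaporation from 4 µL, missed wells and incomplete crosslink reversal are possible, but sealing, spinning and an hour's heating address them, and the pilot should expose erratic recovery. It will also show whether collagen crowds out cellular proteins. Our blanks, pooled reference and randomisation already cover contamination and drift.

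What we haven't specified is which stroma we cut. A region is only about 140 µm across, and could sample tumour-adjacent fibroblasts, a lymphocyte cluster or nearly acellular scar. If we favour clean, easily dissected areas far from tumour, we risk excellent reproducibility in tissue that lacks the signal. We can't know how localised a marker would be, but neither good depth nor low variance would warn us. Five neighbouring regions could also make a patient look misleadingly uniform.

For numbers, the patient is our replicate, and the variance of a patient's mean is the between-patient variance plus the within-patient variance divided by the region count. If those components are equal, going from one region to three cuts the total by a third, while going to five saves only a further tenth. With a resulting standard deviation of 0.7 in log2 units, detecting a 1.5-fold change at 80% power and a threshold of 0.001 takes about 50 patients per group. Six patients will estimate that spread only roughly.

Before the pilot, then, let's fix one sampling rule, such as well-separated, tumour-free regions within 200 µm of invasive cancer, marked blind to outcome. We then size the cohort using upper-quartile variances across proteins, probably with three regions each, and book the run with the preparation unchanged.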